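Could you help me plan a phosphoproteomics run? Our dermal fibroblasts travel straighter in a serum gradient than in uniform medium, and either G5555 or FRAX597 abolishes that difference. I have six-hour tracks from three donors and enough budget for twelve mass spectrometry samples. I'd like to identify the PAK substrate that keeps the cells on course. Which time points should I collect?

Tracks like yours can arise when inhibited PAK lingers, apparently as a scaffold, and drives enough PI3K signalling to swamp the gradient. Both drugs could do this, so your substrate may not exist. Labs report mixed results, so check phospho-AKT/total AKT, cortactin rings and spreading first. Next, track cells with vehicle, G5555, 10 µM LY294002 and both, with and without the gradient. Confirm that LY294002 alone spares the response, and that co-treatment suppresses excess signalling while PAK stays inhibited. If persistence returns, rethink the search. If a defect remains, choose time points using co-treated cells.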